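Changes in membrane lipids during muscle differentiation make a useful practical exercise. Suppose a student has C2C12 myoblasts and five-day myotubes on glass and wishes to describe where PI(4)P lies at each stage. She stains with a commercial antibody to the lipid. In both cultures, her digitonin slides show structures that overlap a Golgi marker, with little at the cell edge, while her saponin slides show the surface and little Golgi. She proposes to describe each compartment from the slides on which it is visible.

Her proposal is sound. Whether PI(4)P imaging calls for one preparation or two depends on the detecting molecule. Workers go astray when they carry the two-detergent custom over to the recombinant SNAP-P4C probe. Applied on ice in 0.5% saponin, after warm fixation with paraformaldehyde and glutaraldehyde, that protein displays surface, Golgi and endosomal lipid in a single cell. The reason for the difference between reagents has not been established.

The student used an antibody, and her complementary patterns are just what antibodies normally give. She should therefore continue in the conventional way. On the digitonin slides, she outlines the Golgi from its marker and compares the two stages at fixed microscope settings. On the saponin slides, she does the same with a surface marker. She subtracts background in each case and presents the compartments in separate panels, labelled by preparation.

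To confirm the identity of the signals, she can expose spare cultures to 100 nM inhibitor for 30 minutes. GSK-A1 should chiefly dim the surface, and PI4KIIIβ-IN-10 should chiefly dim the Golgi.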